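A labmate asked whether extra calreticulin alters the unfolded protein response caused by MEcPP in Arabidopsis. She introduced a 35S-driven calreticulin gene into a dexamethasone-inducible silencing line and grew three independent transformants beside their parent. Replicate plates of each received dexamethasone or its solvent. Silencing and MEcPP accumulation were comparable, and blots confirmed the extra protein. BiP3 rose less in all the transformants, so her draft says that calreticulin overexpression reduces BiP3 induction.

Compare each transformant's response to dexamethasone with the parent's response, just as she has done. Calculate Ct(reference) − Ct(BiP3) for every plate, and subtract the solvent mean from the dexamethasone mean for each line. The transformant's induction minus the parent's induction gives the overexpression effect in log2 units. Test genotype × dexamethasone in a two-way ANOVA, and report confidence intervals adjusted for the three comparisons with the parent.

A reviewer would have reason to hesitate if estradiol had switched on the calreticulin. Estradiol can blunt MEcPP-triggered BiP3 induction by itself, even when silencing and metabolite levels look normal. Such experiments need the parent treated with both inducers before they need unstressed baselines.

Here the 35S promoter is constitutive, and no plant received estradiol. An estradiol control would answer nothing about these data, so her solvent groups should stay. Agreement among independent transformants also argues against an insertion effect, and comparable MEcPP argues against a weaker trigger. If the intervals support the reduction, her sentence can stand.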